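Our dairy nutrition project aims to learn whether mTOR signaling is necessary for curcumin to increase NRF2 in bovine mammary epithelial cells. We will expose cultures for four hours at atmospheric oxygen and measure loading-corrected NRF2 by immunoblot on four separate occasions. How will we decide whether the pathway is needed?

Most investigators would begin with one inhibitor, such as PP242. However, in HEK293T cells at normal oxygen, PP242 eliminates drug-induced NRF2 buildup while Torin1, rapamycin, and serum and amino acid withdrawal preserve it. This probably reflects another target, without excluding deeper mTORC1 suppression.

Because laboratories report conflicting results and bovine cells may differ, we will examine all four alongside vehicle, with and without curcumin. S6K1, 4E-BP1 and AKT Ser473 phosphorylation will document inhibition. We will attribute induction to mTOR only if Torin1 and genetic loss of signaling reproduce a PP242 block.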